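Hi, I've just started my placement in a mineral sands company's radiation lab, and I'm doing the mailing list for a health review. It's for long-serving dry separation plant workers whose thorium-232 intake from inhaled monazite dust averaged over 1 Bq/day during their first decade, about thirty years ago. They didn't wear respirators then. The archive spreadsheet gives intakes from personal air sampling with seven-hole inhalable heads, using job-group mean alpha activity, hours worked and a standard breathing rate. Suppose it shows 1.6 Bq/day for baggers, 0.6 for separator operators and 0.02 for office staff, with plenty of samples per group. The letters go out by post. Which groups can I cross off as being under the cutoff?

We're comparing an estimate with a cutoff, so we need to know how far each group's figure could be from what people really inhaled. Separator operators would cross the line if their intake were about 1.7 times the recorded value, whereas office staff would need a factor of fifty. Having plenty of samples steadies the means, but does nothing about an error shared by every sample.

Hours worked should be fairly reliable, and a standard breathing rate might be out by some tens of percent for active work. Nobody wore respirators, so we have no protection factor to doubt. Converting alpha counts to thorium-232 depends on the decay chain, but monazite is old and retains its daughters well, so equilibrium is reasonable.

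The sampling head and the dust itself deserve more thought. A seven-hole head selects particles as well as holding the filter, and it tends to collect coarse dust less efficiently than a person inhales it, with anything left on its walls going uncounted. Monazite grains are also dense enough to absorb some of their own alpha particles before these reach the counter. In a dusty dry plant, both effects would push the estimate down. We can't get their size from the spreadsheet, but a combined factor of two is plausible, which would put operators at 1.2 Bq/day.

We're also writing to individuals, and a group mean of 0.6 could hide people on dustier circuits who exceeded 1 even with perfect sampling. None of this plausibly lifts office work fiftyfold, and an unnecessary letter costs much less than a missed review.

Cross off only the office staff, meaning those who held office jobs throughout that decade, and write to both baggers and separator operators. I'm confident about the office group. The operators aren't proven to be over the cutoff, but the risk that sampling understated their intake is too substantial to exclude them.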